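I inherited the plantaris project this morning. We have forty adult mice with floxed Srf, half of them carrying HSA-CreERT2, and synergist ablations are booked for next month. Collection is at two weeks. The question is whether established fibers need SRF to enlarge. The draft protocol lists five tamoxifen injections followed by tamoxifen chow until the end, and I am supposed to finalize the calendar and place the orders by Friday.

The chow must be there to catch incoming nuclei. But differentiating satellite cell progeny also turn on HSA, so I could be deleting Srf in them, probably before fusion. Poor fusion alone might halve growth or worse, and I would blame the fibers.

I'll cancel the chow, inject on days −18 through −14, and stop. That gap is only a precaution, so I'll confirm that the protein has left unoperated fibers.

Fusion will restore some Srf, which I'll measure by in situ hybridization. I'll also estimate intact myonuclei as 1 − e × N0/N1, using initial recombination efficiency and nuclei per fiber in sham (N0) and overloaded (N1) muscle. Normal growth with much restored expression would leave the question open. Any continuously dosed follow-up would count as targeting progenitors too.

The evidence here is indirect and other groups' findings vary, so I'll sort myogenic cells on day 5, including differentiating ones. Tamoxifen-dependent recombination would mean a longer washout.

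My endpoint will be fiber area, with a few mice taken on day 7 for embryonic myosin.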